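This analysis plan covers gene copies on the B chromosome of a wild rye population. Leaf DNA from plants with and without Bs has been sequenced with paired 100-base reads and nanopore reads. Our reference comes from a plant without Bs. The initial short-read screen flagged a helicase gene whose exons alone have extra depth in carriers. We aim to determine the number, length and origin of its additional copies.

Reads from the B pile onto the ordinary helicase locus only where they resemble it enough to align. Exonic peaks therefore arise both from retrocopies and from complete copies with heavily diverged introns. Reading the peaks literally could misassign the origin and understate the duplicated length.

1. We will normalize depth by each plant's genome-wide mean and calculate carrier-to-noncarrier ratios, R, separately for exons and introns. After confirming that the locus is single-copy and well covered in diploid noncarriers, we will estimate extra copies from exons as 2R − 2.

2. We will map both groups' nanopore reads with a genomic aligner. Gene-wide carrier excess with variant-rich introns will indicate complete duplication.

3. Because that alignment can overlook retrocopies, we will separately realign candidates, clipped and unmapped reads included, with splice-aware GMAP. Directly joined exons will support retrotransposition.

4. We will require the structure to explain all alignments and recur across carriers. Otherwise we will report only exon amplification.

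Evidence for these mapping errors comes from one group of fishes, without a measured divergence threshold, so we will inspect the rye alignments directly.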